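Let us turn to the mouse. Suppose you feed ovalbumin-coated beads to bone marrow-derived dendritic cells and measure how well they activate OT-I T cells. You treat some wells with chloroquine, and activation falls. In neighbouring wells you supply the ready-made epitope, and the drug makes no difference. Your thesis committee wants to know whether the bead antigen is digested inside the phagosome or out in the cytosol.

Most people trust the epitope control and answer "phagosome", but plentiful peptide can conceal a loss of MHC-I. Chloroquine can lower HLA-A2 on human dendritic cells while that control looks normal. The evidence is sparse, so check your mouse cells. Stain H-2Kb after identical treatment and take the background-corrected ratio of drug to vehicle. A decrease leaves the cause of inhibition unresolved. Next, apply proteasome and cathepsin inhibitors that preserve H-2Kb and viability, with and without LPS given alongside the beads. Interpret each condition separately, because TLR4 stimulation can create proteasome dependence.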